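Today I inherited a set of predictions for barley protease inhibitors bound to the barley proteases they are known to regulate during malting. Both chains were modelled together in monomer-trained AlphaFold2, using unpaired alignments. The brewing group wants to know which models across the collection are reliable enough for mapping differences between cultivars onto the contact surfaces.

I should let interface energy lead, since wrong poses often barely touch. Interface pLDDT hardly outperforms pTM and nears energy only for highly accurate models. I will clear clashes with Rosetta FastRelax, holding backbone and side chains under unramped coordinate constraints, then sort by InterfaceAnalyzer's REF15 cross-interface energy. Around −16 units or lower means probably correct, with confidence serving only as support. Results vary among labs, so I will first check both the advantage and the cutoff on solved protease–inhibitor complexes.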